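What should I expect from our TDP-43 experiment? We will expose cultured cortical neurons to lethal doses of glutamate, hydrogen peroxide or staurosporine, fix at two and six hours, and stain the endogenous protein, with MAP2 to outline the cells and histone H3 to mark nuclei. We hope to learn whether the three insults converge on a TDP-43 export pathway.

Mislocalization from overexpression, the standard objection, doesn't arise with endogenous protein.

I would look instead at the use of several ways of killing a cell with just one mobile nuclear protein as the readout. Targeted release and a broad loss of nuclear proteins give much the same picture, so agreement among treatments can exaggerate how much they share. You may well see cytoplasmic TDP-43 in more than one arm and infer a pathway that isn't there. Histone H3 can't arbitrate, because chromatin holds it in place.

One protein can leave selectively under one insult and nonspecifically under the next. The receptor RARγ exits without its relative RARα after TNF plus Smac mimetic, but with it after TNF, cycloheximide and z-VAD. I can't predict whether your treatments divide that way, so add a comparator to all three.

Normally I'd suggest a relative, but related RNA-binding proteins may share TDP-43's stress responses. Use an unrelated soluble nuclear protein of similar size, stained the same way, and add earlier times while the neurons are intact. Compare both cytoplasmic fractions with untreated cultures, confirm by fractionation, and pursue a common export pathway only among insults that move TDP-43 and spare the comparator.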